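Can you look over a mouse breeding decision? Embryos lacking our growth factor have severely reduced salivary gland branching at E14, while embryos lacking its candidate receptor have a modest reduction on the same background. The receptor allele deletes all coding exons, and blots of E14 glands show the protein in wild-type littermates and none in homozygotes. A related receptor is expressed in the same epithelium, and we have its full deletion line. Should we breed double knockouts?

Yes, set up the double knockout cross. I would hold off if the allele might still supply protein, as promoter lesions and isoform-specific mutations can, because that can imitate redundancy. Yours removes every coding exon and leaves no protein in the relevant glands, so the milder phenotype reflects complete loss. Intercross double heterozygotes, expecting one double homozygote in sixteen if the genes are unlinked. Count end buds in stage-matched doubles, singles, wild type and ligand mutants. Doubles that approach the ligand phenotype would support overlapping receptor functions.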